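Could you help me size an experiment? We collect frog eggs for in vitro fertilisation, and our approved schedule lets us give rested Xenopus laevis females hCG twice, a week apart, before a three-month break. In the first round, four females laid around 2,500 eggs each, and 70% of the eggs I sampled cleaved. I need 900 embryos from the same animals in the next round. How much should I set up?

The usual calculation is 900 / 0.70, or about 1,300 eggs, perhaps with an extra frog in case the clutches shrink. It guards against the wrong loss. Ovaries contain oocytes at every stage, so your females should lay about 2,500 eggs each again. What is likely to slip is the share that cleaves.

Budget for about two-thirds of your earlier rate. Eggs to inseminate = embryos wanted / (0.65 × first cleavage proportion), which for you is 900 / (0.65 × 0.70), or roughly 2,000. Prepare half as many dishes again as you otherwise would.

Use all four females and keep their eggs apart, since any one clutch can fail. Check cleavage early and fertilise more eggs if you are behind.

The steady egg supply is better established than the fall in cleavage. The 0.65 is cautious, and it is an extrapolation at a starting rate as high as yours. Over several cycles, replace it with your mean second-round cleavage divided by your mean first-round cleavage, fertilising rested females' eggs alongside with the same sperm to expose bad days.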